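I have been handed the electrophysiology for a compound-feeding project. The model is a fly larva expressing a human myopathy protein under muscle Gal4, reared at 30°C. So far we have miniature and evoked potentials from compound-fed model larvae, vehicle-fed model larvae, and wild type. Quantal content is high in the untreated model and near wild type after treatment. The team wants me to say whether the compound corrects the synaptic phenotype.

I first need to know whether the human protein causes that phenotype. A muscle driver alone at 30°C can cut quantal size by about a third, with release rising by about half to compensate. If the compound merely blocks that response, quantal content will look cured while transmission gets worse. Small minis with a falling evoked potential would warn me of that.

I need new crosses, then. I will raise wild type, driver heterozygotes, transgene-only larvae, and the model side by side, each with vehicle and with compound. For each junction, I will take mean evoked amplitude over mean miniature amplitude as quantal content.

My first comparison is driver against wild type, to size the existing compensation. Transgene-only against wild type covers leak and insertion effects. Model against driver tells me what the protein does. I will not also require a difference from wild type, since failed compensation can land right on that value.

Within each food, I will divide the model's quantal size and content by the driver's to get m and q. Where m drops, q near 1/m means full compensation, q between 1 and 1/m means partial, and q at or below 1 means none added. I must also compare the driver across foods. If the compound lowers its quantal content without changing its minis, I should suspect blocked compensation or reduced basal release.

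Temperature is my other worry, because warm synapses with impaired receptors can stop compensating regardless of treatment. I will repeat any failure at 25°C and confirm that the protein is still adequately expressed. Before blaming homeostasis, I need to see a comparable receptor impairment compensated under our conditions. I will also check input resistance and bouton counts, which heat can reduce.

The evidence for these driver and heat effects comes from one laboratory and does not address our compound. I will rely on our own controls for their size before reporting any rescue.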